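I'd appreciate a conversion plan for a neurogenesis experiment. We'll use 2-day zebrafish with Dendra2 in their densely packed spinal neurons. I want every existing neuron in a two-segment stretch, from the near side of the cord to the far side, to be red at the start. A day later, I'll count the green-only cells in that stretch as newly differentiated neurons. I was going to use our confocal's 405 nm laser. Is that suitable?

Yes, use the 405 nm laser. Its ability to convert cells above and below the focus is a problem when you need one cell in packed tissue, and that is when simultaneous blue and red light is worth trying. You want the whole thickness of the cord marked, so conversion at other depths helps you.

1. Mount the anesthetized larva on its side, and record the segment boundaries.
2. Draw a region covering both segments and the full height of the cord, with a small margin at each end.
3. Scan it with 405 nm light at several focal depths, repeating short passes until the red signal stops rising appreciably.
4. Take green and red stacks, and confirm that every expressing cell is red, including those on the far side. Give any missed cells another pass.
5. Let the fish recover, and shield it from bright light.

The next day, image the same stretch with the same settings, and count the cells that are green with no red signal.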